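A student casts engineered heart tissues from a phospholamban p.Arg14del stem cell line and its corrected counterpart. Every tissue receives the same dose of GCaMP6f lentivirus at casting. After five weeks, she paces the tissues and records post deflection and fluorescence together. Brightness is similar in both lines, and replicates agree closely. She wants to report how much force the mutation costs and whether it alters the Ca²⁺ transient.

**1. What produced these forces?**

Each force reflects the genotype plus five weeks with a Ca²⁺-binding protein. Sustained buffering by GCaMP6f can relieve stress in mutant muscle while slightly weakening healthy muscle. The sensor may therefore partly treat the disease, hiding half or more of the deficit. Equal brightness and close replicates cannot exclude this, because the genotypes can respond differently to the same exposure.

**2. How should she measure the mutation's cost?**

Above all, she needs sensor-free tissues. She should split each line's differentiation into untransduced, empty-vector and sensor arms, starting with eight tissues each, match viral doses, and repeat in independent batches. Age, pacing and external Ca²⁺ must match.

For each arm, she calculates R = mean mutant force / mean control force. The cost is 1 − R in untransduced tissues. Comparing these with empty-vector tissues reveals transduction effects.

Next she calculates I = R(sensor) / R(empty vector), taking its confidence interval from the genotype-by-vector interaction on log force, accounting for batch. Values above one indicate masking, and absolute forces show whether mutants gained or controls lost. She pools arms only if the interval excludes meaningful distortion. Meanwhile, her existing deficit is conditional on sensor expression and possibly a substantial underestimate.

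**3. How should she follow up on Ca²⁺ handling?**

She should treat sensor recordings as coming from potentially rescued tissue and cross-check sensor-free cells with Fura-2, which buffers too but is loaded briefly. Time to 80% decay can reveal slowing that amplitude and the decay constant miss.

If rescue appears, she should test an unrelated buffer such as parvalbumin, verify its localization, and measure phosphorylated AMPK, phosphorylated pyruvate dehydrogenase and BiP transcripts. The evidence comes from one patient background and the mechanism is inferred, so only her own arms can establish the size and direction of any bias.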